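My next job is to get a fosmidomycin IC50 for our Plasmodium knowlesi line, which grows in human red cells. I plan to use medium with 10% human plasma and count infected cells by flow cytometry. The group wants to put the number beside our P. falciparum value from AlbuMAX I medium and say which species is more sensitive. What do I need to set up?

As planned, I would be changing species and lipid source together. In cultured P. falciparum NF54, 10% plasma blunts fosmidomycin because the parasite salvages lipid through its prenol kinase, and stripping the lipids brings the IC50 down about threefold. Geranylgeraniol is the leading candidate for that lipid. I can't assume P. knowlesi behaves likewise, so I need a measurement in this line before I interpret anything.

First, I'll reserve one donor's plasma and leave part of it whole. I'll delipidate 20 mL by solvent extraction, then clear the solvent by dialyzing overnight against 5 L of 0.9% saline.

Next, I'll make each medium with 10% of its plasma, adding 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the delipidated one.

Then I'll run the two titrations alongside each other three times, with the same red cells and cytometry settings. The falciparum assay takes 72 hours. Knowlesi cycles faster, so I'll check that the controls won't overgrow and keep the exposure identical in both arms. Each medium gets drug-free wells, since I need to see that this species tolerates the extracted plasma.

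If untreated growth is similar and the delipidated IC50 is lower every time, I'll report the two values separately. That would tell me the medium matters, though not which lipid is involved or whether processing contributed. If they match within assay error, I'll keep our usual medium for this lot, bearing in mind that both arms could still be salvaging.

Our AlbuMAX value is no clean baseline either. Falciparum retains kinase-dependent protection in both AlbuMAX I and delipidated plasma, and removing that calls for a kinase knockout.

I'll leave the old number out and assay both species afresh with one plasma lot at one concentration, stating those conditions beside the comparison.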